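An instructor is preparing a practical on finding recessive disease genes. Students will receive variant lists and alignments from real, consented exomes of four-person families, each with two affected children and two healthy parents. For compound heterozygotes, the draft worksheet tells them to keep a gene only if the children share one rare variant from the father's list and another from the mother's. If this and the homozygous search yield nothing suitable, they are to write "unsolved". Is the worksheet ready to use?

**1. Could a student follow the instructions perfectly and miss a gene whose two causal variants are called in both children?**

Yes. A parent's list can lack an allele that the parent carries, conceivably owing to a stretch of identical bases next to it. The worksheet then eliminates the true gene, and the student sees no error message.

**2. Which procedure keeps that gene?**

Compare the children first. Take all genes in which they share at least two heterozygous variants below 1% allele frequency, including splice-region variants and genes new to disease. Only then ask where each variant came from. The gene survives because the incomplete parental list has no say in its selection.

**3. One variant in a pair is maternal, and the other appears in neither parent's list. What should the worksheet tell students to do?**

They should retain the pair. A sensible follow-up is to open both parents' alignments, which can show what the lists left out. They should also propose Sanger confirmation of segregation and an RNA assay for any suspected splice effect. The instructor should rewrite the worksheet in this order and accept "unsolved" only after the children's shared pairs have been examined.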